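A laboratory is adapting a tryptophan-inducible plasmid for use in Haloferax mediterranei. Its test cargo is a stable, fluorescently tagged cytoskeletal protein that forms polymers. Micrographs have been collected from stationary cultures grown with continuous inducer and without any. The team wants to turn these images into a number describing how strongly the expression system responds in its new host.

Compare background-subtracted intensities at common, unsaturated settings, then repeat through 18 hours of regrowth. A spot is counted whenever its brightness B exceeds a threshold T. If leak gives B > T, then 10B also passes, so equal frequencies can conceal tenfold differences. Growth dilutes leaked protein, so its multiple small spots should fade, taking about 12 hours in H. volcanii. Single bright foci that persist after even mild continuous induction therefore suggest aggregation. Reduce induction if they appear, then calculate the induced-to-uninduced cellular intensity ratio after regrowth. These magnitudes are tentative, so verify them in your host.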